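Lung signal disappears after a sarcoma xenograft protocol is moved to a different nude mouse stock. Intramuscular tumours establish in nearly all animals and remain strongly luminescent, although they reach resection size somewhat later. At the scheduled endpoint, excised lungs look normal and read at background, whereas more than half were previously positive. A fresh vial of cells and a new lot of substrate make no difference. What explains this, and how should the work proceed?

The likeliest explanation is that the metastases are still there but too small to detect. A host with slower primaries can leave every deposit below the imaging threshold, even in excised lungs, while about as many mice are affected. This may not hold for your line and stock, so check first by examining saved lungs in H&E step sections, confirming doubtful foci with a human-specific stain, or by human Alu qPCR. Scattered cells or tiny deposits suggest delayed or suppressed outgrowth, whereas their absence, even in further levels, points to failed seeding or early clearance.

The new stock may also truly get fewer metastases. Nude stocks differ in genetic background and retain NK cells and macrophages, which can clear circulating tumour cells while a large intramuscular inoculum still grows. Alternatively, if the endpoint is counted from implantation, later resection leaves less follow-up. Less likely, a change in microbiota or health status has raised innate immunity, so compare the health reports. The bright primaries, fresh cells and new substrate argue against a reporter problem.

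Next, run the original and new stocks side by side, with about ten mice each, matched for age and sex and given the same cell preparation. Resect at equal tumour size and collect at the same interval after surgery, keeping an additional group of the new stock for three to four weeks longer, within humane limits. Image fresh lungs promptly in about 300 µg/mL luciferin, away from bright tissues, because the signal fades quickly after excision. Then fix and section every lung, including dark ones, recording incidence, number of foci and lesion size separately.

If small deposits are common, keep the new stock, make histology the primary endpoint and power on histological incidence. Detecting a fall from, say, 60% to 30% takes about 42 evaluable mice per arm (80% power, two-sided 5% significance). Adding mice will not rescue imaging, and a longer study is worthwhile only if the late group catches up.

If imaging is essential or deposits are truly scarce, return to the original stock, provided it still works, and specify the supplier, stock and breeding site in the protocol. Should it be unavailable, pilot NSG mice, which lack functional NK cells and generally support more metastasis, and establish a new baseline before comparing treatments. Tail vein injection is a last resort, as it measures lung colonisation and skips escape from the primary.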